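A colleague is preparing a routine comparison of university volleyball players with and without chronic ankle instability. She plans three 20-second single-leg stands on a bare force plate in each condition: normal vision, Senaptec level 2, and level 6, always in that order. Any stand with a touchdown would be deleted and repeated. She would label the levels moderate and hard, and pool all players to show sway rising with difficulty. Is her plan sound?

Most people would begin as she does, trusting the level numbers and working upward. However, in this stance and order, level 6 can produce no more sway than level 2. Thin evidence suggests that unstable ankles can even sway faster at level 2. Her labels therefore need testing.

She should report level 2 as 50% occlusion at 5 Hz and level 6 as 82.5% at 1.75 Hz. Whether flicker explains the pattern is unknown, and her fixed order leaves practice as a strong alternative.

The essential change is a pilot in both orders, with eyes-open and eyes-closed stands, comparing velocity and touchdowns. If the first level is consistently worse, she should add familiarization. The main study should be counterbalanced where safe and keep a record of touchdowns, since deleting them may hide the worst sway.

She should analyze percent change from normal vision, with levels as categories, and test the group-by-level interaction before pooling.

The plan needs revision, and "hard" should stay out of it unless level 6 is reliably harder in both orders.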